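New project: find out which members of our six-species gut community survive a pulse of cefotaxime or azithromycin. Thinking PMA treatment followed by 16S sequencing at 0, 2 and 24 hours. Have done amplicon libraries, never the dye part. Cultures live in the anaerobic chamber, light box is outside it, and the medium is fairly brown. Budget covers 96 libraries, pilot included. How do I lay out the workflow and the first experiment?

I'd wash and add dye inside the chamber, then illuminate outside in sealed clear tubes. Washing removes the light-absorbing medium, and sealing limits oxygen damage. Resuspend in prereduced, resazurin-free PBS at about OD 0.1, split, and give one half 25 µM PMA. Allow 10 minutes dark and 15 minutes light, then pellet and freeze both halves for bead beating.

Pilot with live community, heat-killed community, and a mix of three live and three killed species, each with and without PMA in triplicate (18 libraries). Check by qPCR first, aiming for a live shift under about one cycle and a killed shift of at least eight. If suppression is weak, dilute further or try 50 µM. V3 to V4 usually discriminates better than V4 alone because it's longer.

Don't add Gram-negative enhancer by default. It can make ampicillin-exposed resistant E. coli look dead, which live and heat-killed controls miss, yet be needed to reveal tetracycline susceptibility. Your drugs and species may differ, so for each drug, test exposed resistant and susceptible strains by PMA-qPCR with and without enhancer, keeping whichever condition suppresses only the susceptible ones.

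For the experiment, sample four independent cultures at time zero, then split each into vehicle, cefotaxime and azithromycin arms for 2 and 24 hours, washing all arms identically to end the pulse. With and without PMA, that's 56 libraries, leaving 22 for blanks, mocks and repeats.

Scale proportions by total 16S qPCR, since a species can gain share while dying. PMA reports membrane damage, so it will catch cefotaxime lysis but may miss azithromycin's effects. Plate washed samples anaerobically too, and rely on regrowth where the two disagree.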